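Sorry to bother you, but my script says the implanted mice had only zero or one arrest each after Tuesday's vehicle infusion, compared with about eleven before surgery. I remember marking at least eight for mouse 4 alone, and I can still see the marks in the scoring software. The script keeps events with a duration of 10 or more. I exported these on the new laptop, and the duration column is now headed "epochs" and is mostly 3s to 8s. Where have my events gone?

Your events are almost certainly still there. The new laptop exports duration in epochs, so your script now demands ten epochs instead of ten seconds. With four-second epochs, for example, your 3s to 8s would be 12 to 32 seconds.

1. Look up the epoch length in the scoring software, and confirm it against one event's start and end times.
2. Re-export in seconds, or multiply the column by the epoch length before filtering.
3. Rerun mouse 4 and check that your eight or so events return. If any are missing, compare the exported rows with your marks.

Check that the presurgery files used seconds and the same scoring epoch, and rerun anything else exported on this laptop. Making the script stop at unexpected column headings will catch this next time.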